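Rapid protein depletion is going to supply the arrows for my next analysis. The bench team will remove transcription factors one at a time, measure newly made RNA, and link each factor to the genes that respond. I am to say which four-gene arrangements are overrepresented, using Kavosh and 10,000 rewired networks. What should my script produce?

It must produce more than one p-value. However the arrows are measured, this is a directed transcription factor network, where rerunning the rewiring can shift z-score p-values by many orders of magnitude. Testing concentration (count divided by all connected four-node subgraphs) can change the answer too.

I'll check which statistic the program tests and save every random network's counts so I can calculate both. The script will use four seeds, 10,000 networks apiece, holding each gene's incoming, outgoing and bidirectional degrees fixed. For each arrangement it will print two p-value ranges, labeled count and concentration.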